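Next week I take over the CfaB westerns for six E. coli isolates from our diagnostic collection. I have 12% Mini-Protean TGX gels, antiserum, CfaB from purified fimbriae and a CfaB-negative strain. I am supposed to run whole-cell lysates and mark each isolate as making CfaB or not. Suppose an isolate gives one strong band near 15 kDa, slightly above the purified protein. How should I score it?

That gap would not make it another protein. On these gels, CfaB consistently runs higher in E. coli lysate than when purified, and adding the standard to lysate brings it to about the native height.

So I need 500 ng of standard in negative lysate beside 500 ng alone, with the lysate's buffer, cell density and loaded volume matching the isolates. Plain negative lysate will expose background. I will score an isolate positive when its band lines up with the mixture and is absent from that background lane.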